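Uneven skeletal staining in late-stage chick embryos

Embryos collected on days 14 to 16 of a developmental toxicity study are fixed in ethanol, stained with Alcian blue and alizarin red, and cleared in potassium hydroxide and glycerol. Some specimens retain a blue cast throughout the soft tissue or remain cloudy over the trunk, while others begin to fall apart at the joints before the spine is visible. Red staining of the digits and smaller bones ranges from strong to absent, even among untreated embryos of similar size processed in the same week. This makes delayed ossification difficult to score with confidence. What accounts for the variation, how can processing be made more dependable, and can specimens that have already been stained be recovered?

The variable red most likely reflects decalcification by acidic Alcian blue, while uneven cleaning and maceration explain the rest.

1. Fix in 95% ethanol for three to five days after skinning and eviscerating, then defat in acetone for one to two days to prevent cloudiness.
2. Limit Alcian blue to about 24 hours and rinse thoroughly in ethanol, or use an acid-free version. Alizarin alone is safest for scoring ossification, and staining one leg each way will confirm acid damage.
3. Clear in 0.5 to 1% KOH at room temperature, checking daily. Move each specimen to 20% glycerol before its joints loosen, then through 50% and 80%.

Blue or cloudy specimens often improve with prolonged ethanol washing, then dilute KOH in glycerol. Fragile ones should go straight into KOH-free glycerol. Restaining rescues understained bone, but decalcified specimens cannot be scored reliably.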